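A pass-or-fail criterion modelled on ordinary examples rejects real ones that happen to be unusual. The count falls, and the accepted set becomes unrepresentative.

Nanopore methylation analysis, for instance, often demands several confident readings at each DNA site. Promoter sites drop out disproportionately, probably because some are consistently hard to read. An independent method, bisulfite sequencing, is needed to see what was lost.

Similarly, Legionella pneumophila from water is confirmed by its need for cysteine and its reaction with antibody-coated beads. Some true isolates fail both tests, for reasons unknown, and go uncounted unless PCR or mass spectrometry identifies them.

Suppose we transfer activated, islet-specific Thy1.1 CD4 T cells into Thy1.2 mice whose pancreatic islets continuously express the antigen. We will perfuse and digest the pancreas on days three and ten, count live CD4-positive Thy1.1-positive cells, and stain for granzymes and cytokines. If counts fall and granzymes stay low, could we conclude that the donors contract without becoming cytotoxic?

CD4 serves here as the confirmation test, and a donor failing it would be indistinguishable from one that had died. Thy1.1, like PCR, offers independent identification.

In melanoma-bearing lung, where antigen also persists, many transferred tumour-specific cells can lack CD4 within a week. They are better killers, with more granzyme and less cytokine co-production, so a CD4 gate undercounts donors, understates cytotoxicity and overstates polyfunctionality. In pancreas this is only a suspicion, but it could explain the supposed result. Until it is checked, conclusions apply only to CD4-positive donors.

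1. Gate live singlets on Thy1.1, setting the boundary with matched mice given no cells.
2. Measure the CD4-negative share of unstimulated donors on both days.
3. Verify that any such cells carry TCRβ and lack CD8 and other lineage markers.
4. Report numbers and function for all donors and each subset, accepting the original reading only if it holds for all donors.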